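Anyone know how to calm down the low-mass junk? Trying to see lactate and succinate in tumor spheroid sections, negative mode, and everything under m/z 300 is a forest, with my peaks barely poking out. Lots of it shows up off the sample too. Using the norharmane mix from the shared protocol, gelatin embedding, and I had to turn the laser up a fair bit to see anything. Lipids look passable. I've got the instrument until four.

Your best bet is to switch to NEDC, or N-(1-naphthyl)ethylenediamine dihydrochloride, on a spare section. Norharmane suits lipids better than small acids, and the extra laser power is probably producing much of that forest from the matrix itself.

1. Spend ten minutes comparing matrix on bare slide, on gelatin and on a spheroid. Junk on the bare slide implicates the matrix or solvent, while extra peaks over gelatin implicate the embedding.

2. Make NEDC at 7 mg/mL in 70% methanol. Use your sprayer's NEDC method, or on an HTX start around 70 °C, 0.06 mL/min, 1200 mm/min and 3 mm spacing for 12 to 16 passes. If there's no NEDC, try 9-aminoacridine at 5 to 10 mg/mL in the same solvent. Skip washes, which remove both acids.

3. Spot about 100 µM standards beside the section before spraying. Look for lactate at m/z 89.024 and succinate at 117.019.

4. While it sprays, set the range to about m/z 50 to 300, load a low-mass tune and calibrate there. A lipid method can transmit these ions poorly, so if even the standards are weak, lower the RF amplitudes and transfer time where adjustable.

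5. On a spare spheroid, raise the laser from threshold until signal to background stops improving. Run one small region before queuing the rest, leaving time to finish by four.

If you're stuck with the coated slides, use the low-mass tune, less power and more shots, then extract narrow mass windows. Trust only peaks clearly above the surrounding gelatin, and expect lactate to be easier than succinate.

If you must keep norharmane, try 5 mM peracetic acid in 10 mg/mL matrix another day. It can cut background and boost salicylate, but may not help your acids. The window is narrow: 1 mM does little, while 10 mM can be worse than none, probably partly because crystals coarsen. Compare 0, 2, 3.5, 5 and 7 mM on spare sections, looking for better signal to background and fine, even crystals on the tissue.

If gelatin is the main source, try 2% carboxymethylcellulose next time, checking a blank first. Either way, rinse the intact spheroids for a few seconds in cold 150 mM ammonium formate and freeze promptly, since culture medium carries both salt and lactate.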